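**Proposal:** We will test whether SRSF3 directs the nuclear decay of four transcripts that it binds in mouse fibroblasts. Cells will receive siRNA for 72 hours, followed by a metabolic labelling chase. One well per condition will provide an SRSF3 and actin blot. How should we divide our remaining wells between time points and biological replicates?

**Review:** Any allocation here rests on crediting everything a depletion does to one activity. When functions depend on shared supports, one intervention can damage several, and replication merely measures their combined loss more precisely. An influenza polymerase mutant made to abolish RNA cap binding, for example, also loses contact with a host enzyme. That probably contributes to its faster movement, which would otherwise be blamed on cap binding.

Your intended loss is transcript recognition, and the possible extra one is decay capacity. In HeLa cells, SRSF3 knockdown also depletes NEXT, which delivers RNA to the nuclear exosome. If fibroblasts behave likewise, longer half-lives would overstate direct targeting, even for bound transcripts.

This is only a suspicion in mouse cells, so budget to check it before adding time points. Reserve lysate from every replicate for the NEXT subunits RBM7, ZCCHC8 and MTR4, with a dilution series of control lysate. Reserve nuclear RNA for a promoter upstream transcript, a known NEXT substrate. If all hold steady, this confound is unlikely. If the subunits fall, report that SRSF3 promotes turnover "directly or indirectly".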